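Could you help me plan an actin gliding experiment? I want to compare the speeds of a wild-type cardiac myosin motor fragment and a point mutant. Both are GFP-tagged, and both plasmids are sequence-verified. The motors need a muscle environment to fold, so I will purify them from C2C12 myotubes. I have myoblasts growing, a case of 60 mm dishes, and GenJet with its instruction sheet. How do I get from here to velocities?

Your velocities depend on first getting myotubes that express. Skip the sheet's suspension transfection, which impairs differentiation and leaves little motor to purify.

Transfect attached myoblasts at about 95% confluence. Per dish, let 5 µg DNA and 20 µL GenJet stand in 500 µL serum-free DMEM for 15 minutes. Replace the culture medium with another 500 µL serum-free DMEM and drip on the complexes. After 20 minutes at 37°C, add 5 mL growth medium. Switch to differentiation medium 3.5 hours later and feed daily. Confirm fluorescent myotubes on day 7, then purify both motors for gliding.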